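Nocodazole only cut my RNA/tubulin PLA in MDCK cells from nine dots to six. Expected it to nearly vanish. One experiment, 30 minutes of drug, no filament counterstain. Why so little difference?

Most likely the microtubules didn't fully go. MDCK cells have a stable population that can survive 30 minutes of nocodazole. The released tubulin also stays in the cell, where it can give PLA dots by chance, and nine versus six in one experiment could be noise.

Next time, stain parallel coverslips for tubulin:

- If filaments remain, try 30 minutes on ice with 10 to 30 µM nocodazole, then an hour at 37°C, keeping the drug in through any probe delivery and washes.
- If you see only haze, extract soluble tubulin before fixing, using 0.1% Triton in warm PHEM buffer for 30 to 60 seconds. Check that the RNA signal survives.

Include DMSO and scrambled probe controls over three experiments. If scrambled also gives five or six dots, you've already reached background.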